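A neurophysiologist naturally assumes that clean recordings from two neurons will reveal any connection between them. Yet in rat hippocampal slices, pipettes can miss most connections, possibly because ATP and GTP spill from the approaching tips and suppress transmission.

A microbiologist likewise expects extra unlabelled metal to help reveal how quickly bacteria export an isotope. Too much can slow the isotope's exit, possibly by inhibiting the cells. Each measurement may disturb its subject.

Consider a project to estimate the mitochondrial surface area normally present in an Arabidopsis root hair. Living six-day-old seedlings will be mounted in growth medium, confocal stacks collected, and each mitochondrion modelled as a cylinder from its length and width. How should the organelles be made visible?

Whatever supplies the contrast must touch working organelles, and anything it changes will be recorded as their natural state. A stain would stand where the pipette solution and excess metal stand. Although the readings in those cases come out low, the customary MitoTracker Red can make Arabidopsis mitochondria appear larger and longer, by an unproven mechanism. Each cylinder's area could therefore be inflated.

Measure unstained plants stably expressing a matrix fluorescent protein, and confirm with an outer membrane marker. If dye is needed, first compare stained and mock-stained reporter seedlings, both in the reporter channel. Average the seedlings' median lengths and calculate percentage bias as 100 × (stained / mock − 1), then do likewise for width. Accept staining only if the confidence intervals exclude errors that would change the conclusion.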